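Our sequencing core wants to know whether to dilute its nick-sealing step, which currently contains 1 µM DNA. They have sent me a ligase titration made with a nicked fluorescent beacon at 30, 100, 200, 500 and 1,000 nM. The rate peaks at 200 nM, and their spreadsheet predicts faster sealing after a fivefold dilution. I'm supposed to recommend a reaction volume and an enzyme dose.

The whole case for dilution rests on the two highest points, which are the ones I trust least. Beacon fluorescence can trail behind ligation once the probe exceeds a few hundred nanomolar. I could end up quintupling their volume to avoid inhibition that doesn't exist.

Since they work at 1 µM, I need an independent measurement there. I'll ligate an end-labelled, unquenched version across their range in the same buffer, stop early and quantify it on a urea gel. I'll compare nanomolar product, because percentage conversion shrinks even with normal saturation. Only a fall in product would justify allowing for inhibition.

For the dose, I need constants from trustworthy wells. The often tempting cutoff of 300 nM is only a guide from one probe, so I'll check their curves for delayed starts. Then I'll fill in 10–225 nM, calibrate against both sealed and nicked beacon, and fit a simple hyperbola. If Km is near the cutoff, I'll get the constants from gel time courses.

Absent inhibition, the volume stays, and my starting dose is [E] = v(Km + [S])/(kcat[S]) for the desired initial rate v. With kcat extrapolated, I'll confirm that dose on their actual DNA.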